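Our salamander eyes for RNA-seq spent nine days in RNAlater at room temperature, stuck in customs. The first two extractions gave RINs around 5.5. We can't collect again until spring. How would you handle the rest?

I'd go ahead, since RINs around 5.5 are usually workable. Freeze the remaining eyes at -80°C now, with excess RNAlater removed.

Try one first to rule out extraction damage. Blot it, remove the lens unless you need it, homogenise quickly in TRIzol, and follow with a column cleanup and DNase. Brown eluates need an inhibitor removal column, because melanin inhibits reverse transcription.

Judge samples by DV200. Above 50% is good, while 30 to 50% calls for an FFPE-style protocol. Use random priming, shorter fragmentation and rRNA depletion, since poly(A) selection loses 5' ends. Pilot two libraries, as mammalian depletion probes may underperform in salamanders.

Balance groups across batches and include RNA quality as a covariate. If you need full-length transcripts, add a few fresh eyes in spring as an assembly reference.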